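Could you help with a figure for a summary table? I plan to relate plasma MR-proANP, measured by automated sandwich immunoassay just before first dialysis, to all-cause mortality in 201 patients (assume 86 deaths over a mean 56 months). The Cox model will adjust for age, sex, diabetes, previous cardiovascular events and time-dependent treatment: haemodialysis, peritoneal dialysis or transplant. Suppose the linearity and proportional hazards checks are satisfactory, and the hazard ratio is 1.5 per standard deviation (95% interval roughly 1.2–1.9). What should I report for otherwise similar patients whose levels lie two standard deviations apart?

A Cox model treats the log hazard as a linear function of the marker, so each additional standard deviation multiplies the hazard by the same factor. For a difference of two standard deviations, you square the hazard ratio and both confidence limits.

Squaring would also magnify any inflation from overfitting, so it is worth counting deaths against coefficients. You have seven coefficients: the peptide, age, sex, diabetes, previous cardiovascular events and two for treatment. With 86 deaths, that is about 12 events each, which is adequate for estimating one prespecified association. Any small-sample bias should be minor compared with the width of your interval.

Report an adjusted hazard ratio of 2.25, with a 95% interval of roughly 1.4 to 3.6. Of two otherwise similar patients, the one whose MR-proANP is two standard deviations higher has an estimated 2.25 times the hazard of death at any point in follow-up. Give the standard deviation and its scale, raw or logarithmic, in the table footnote so that readers can translate the contrast into concentrations.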